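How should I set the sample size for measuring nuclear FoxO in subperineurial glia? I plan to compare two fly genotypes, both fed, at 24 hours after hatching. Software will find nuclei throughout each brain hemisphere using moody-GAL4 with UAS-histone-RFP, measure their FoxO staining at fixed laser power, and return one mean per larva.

**Best answer:** People will warn you about pseudoreplication, but one mean per larva already avoids it.

My concern is that a single marker decides what enters that mean. Markers are named after limited surveys, and often include cell types nobody examined. Immunologists meet this when a rule for recognising conventional T cells in blood sweeps in regulatory-like cells from breast tumours.

At your stage, moody-GAL4 labels most subperineurial glia plus almost half of the neuropil glia, around 15 extra nuclei per hemisphere. These could dilute a subperineurial difference or supply one of their own, and more larvae would fix neither problem.

Run a pilot with Repo staining in both genotypes. Assign glial nuclei to subtypes by position and morphology with the red channel hidden, then count which are labelled. Average surface and neuropil populations separately, and base your power calculation on the variation between larvae in confirmed subperineurial nuclei.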